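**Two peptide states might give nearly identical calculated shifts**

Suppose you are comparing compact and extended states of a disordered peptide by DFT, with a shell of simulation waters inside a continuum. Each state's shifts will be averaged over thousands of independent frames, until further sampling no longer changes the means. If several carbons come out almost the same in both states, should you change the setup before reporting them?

No change is needed. Water shells mask differences between compact and extended proline-rich peptide states when each has only about five snapshots. Reports vary by lab, so such small samples call for a comparison with and without waters. Your means, however, will be converged. Fluctuations from individual water arrangements will have averaged out, while the effects of hydrogen bonding remain. Removing the waters would discard those real contributions. Keep the shell, subtract the state means, and report the small differences with their uncertainties.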